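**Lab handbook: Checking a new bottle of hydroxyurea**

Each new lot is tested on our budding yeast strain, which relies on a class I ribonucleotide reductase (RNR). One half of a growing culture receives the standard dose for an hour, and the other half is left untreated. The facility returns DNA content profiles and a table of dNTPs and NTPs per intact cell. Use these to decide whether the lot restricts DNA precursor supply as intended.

Unused dNTPs can accumulate when a drug slows replication while sparing RNR. This yeast depends on a class I enzyme, which hydroxyurea inhibits, so the ordinary expectation of depletion applies.

1. Confirm that treated cells collect in early S phase, because an active lot should slow replication.
2. Divide each treated dNTP amount by its untreated value. The table is already expressed per intact cell, so neither dead biomass nor changing NTPs enters the denominator.
3. Look at all four dNTPs, because they need not fall equally. Reported patterns vary, so check yours against the record for a trusted lot.
4. Accept the bottle if replication slows and several pools clearly fall. Restricted supply is the correct reading here, and no further normalization is needed.
5. If neither change appears, repeat with fresh solution beside a trusted lot, since this separates a preparation error from a bad bottle.
6. File the amounts and profiles under the lot number, so the next person has a reference.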